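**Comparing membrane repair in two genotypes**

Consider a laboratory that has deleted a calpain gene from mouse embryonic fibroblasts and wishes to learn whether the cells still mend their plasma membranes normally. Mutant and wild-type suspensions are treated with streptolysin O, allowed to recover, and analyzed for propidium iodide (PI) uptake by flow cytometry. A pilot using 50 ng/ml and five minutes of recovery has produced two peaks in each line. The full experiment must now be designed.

Two decisions govern the sensitivity of this assay: where the gate lies and how hard repair is challenged. A gate in the valley recognizes grossly permeable cells, but cells with a small remaining leak fall on its negative side. A partial defect may therefore show only as a displaced dim peak or an intermediate population. Light injury followed by long recovery can conceal it further by giving slow cells time to finish.

Begin by binding toxin for five minutes on ice at several concentrations, initially 50–300 ng/ml, adjusted to the potency of the batch. Include toxin-free and calcium-free samples of each genotype. Transfer the cells to 37 °C with calcium for **one to two minutes**, keeping the calcium-free controls in their own buffer, and stop repair on ice. An additional five-minute sample helps separate delay from persistent failure. Stain only after chilling, for a uniform five minutes, since dye present earlier enters cells that subsequently close.

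Set the gate **immediately above the no-toxin negative peak**. Its 99th percentile, with dead cells excluded, is a workable convention. Inspect the baseline of each genotype and hold the gate constant through the series. For each concentration, report

Incompletely resealed (%) = 100 × (P − P₀)/(100 − P₀),

where P and P₀ are the percentages beyond the gate with and without toxin. Superimpose the histograms, note movement of the dim median, and tabulate intermediate cells apart from those as bright as the calcium-free peak.

The informative concentrations are those at which most wild-type cells still reseal but some no longer do. Differences there indicate impaired repair only if calcium-free permeabilization is comparable, ideally also at a nonsaturating dose.

These recommendations rest on limited fibroblast work and have not held uniformly elsewhere. Readers should compare both gate positions on their own data and verify the conclusion microscopically in adherent cultures.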